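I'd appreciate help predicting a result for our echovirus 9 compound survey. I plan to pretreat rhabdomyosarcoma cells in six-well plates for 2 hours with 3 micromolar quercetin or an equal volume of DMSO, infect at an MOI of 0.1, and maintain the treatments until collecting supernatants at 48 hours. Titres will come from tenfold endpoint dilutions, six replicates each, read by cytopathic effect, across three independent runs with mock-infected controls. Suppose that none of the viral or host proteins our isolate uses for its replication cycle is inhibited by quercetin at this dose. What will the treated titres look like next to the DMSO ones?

With inhibition of the replication machinery set aside, let's ask what else each ingredient does. Quercetin can harm cells, and sick cells make less virus. It also oxidises in medium, producing some peroxide. But toxicity generally takes tens of micromolar, and we would need to lose most of the productive cells to shift a titre convincingly. At 3 micromolar, peroxide should be readily cleared, while binding to serum and plastic only lowers exposure. The treated mock wells should look healthy.

Next we follow the supernatant into the titration. Carried-over quercetin is already down to 0.3 micromolar at the first dilution and negligible at the endpoint, so it won't mimic or mask cytopathic effect. Nor is there a lipid envelope for it to disturb. DMSO, plates and handling are matched between the arms.

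So we should expect essentially the same titres with quercetin as with DMSO. Starting at an MOI of 0.1, both cultures should show extensive cytopathic effect and be near their final yield by 48 hours. Individual runs may differ by roughly 0.3 to 0.5 log in either direction, which is ordinary scatter for this titration, with no consistent reduction.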